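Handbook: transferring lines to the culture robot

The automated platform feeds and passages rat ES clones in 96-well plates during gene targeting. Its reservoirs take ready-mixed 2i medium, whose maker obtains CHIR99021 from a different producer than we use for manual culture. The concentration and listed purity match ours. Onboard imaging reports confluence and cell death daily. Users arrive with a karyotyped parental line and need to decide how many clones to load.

1. Hold valuable clones back. An unfamiliar CHIR99021 source can make aneuploid cells twice as common, or more, while imaging looks normal. Evidence is sparse, so check directly.
2. Run one parental thaw on the robot for three passages in otherwise identical media containing either inhibitor. This separates reagent effects from handling effects.
3. Expand and G-band around 55 metaphases per condition, since twenty reveal only gross changes.
4. Accept the premix only if euploidy is adequate for injection and the difference's 95% interval excludes unacceptable deterioration, because a nonsignificant difference alone proves little.
5. Set clone numbers from these counts, as older rates may overpromise.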